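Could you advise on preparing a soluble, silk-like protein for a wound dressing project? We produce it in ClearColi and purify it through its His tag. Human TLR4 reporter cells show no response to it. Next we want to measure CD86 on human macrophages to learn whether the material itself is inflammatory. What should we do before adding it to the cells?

Most people would trust the TLR4 result and proceed, but bacterial contaminants, probably lipoproteins, could make your material look inflammatory. Polymyxin B resin can still strongly reduce them. Mix 200 µl of washed resin per milligram of protein for 8 hours at room temperature, piloting first because evidence is limited. Compare treated and untreated protein at matched concentrations on THP-1 reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal at your dose. Reporters with little CD14 may respond weakly to these contaminants despite detecting synthetic lipopeptides well.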